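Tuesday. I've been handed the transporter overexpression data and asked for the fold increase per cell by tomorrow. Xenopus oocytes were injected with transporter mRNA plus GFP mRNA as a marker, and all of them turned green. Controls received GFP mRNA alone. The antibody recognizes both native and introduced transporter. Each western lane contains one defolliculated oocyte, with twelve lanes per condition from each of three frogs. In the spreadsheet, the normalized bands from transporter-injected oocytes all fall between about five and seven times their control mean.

Can I read these ratios as cellular levels? That goes wrong when a lysate pools many cells and a few of them carry most of the added protein. Green fluorescence everywhere wouldn't rule that out, because GFP can accumulate where another protein doesn't. With pooled material, I'd want to stain for the transporter and count the responders first.

Here, though, a lane is one oocyte, and an oocyte stripped of its follicle layer is one cell. I already have the transporter itself measured cell by cell. A nonresponder would appear as a lane at the control level, and every injected lane is well above that, within a narrow range. There is no hidden mixture to resolve, so the ordinary calculation applies.

I'll confirm that the exposures are in the linear range, divide each normalized band by the control mean for the same frog, and average within each frog. Then I'll summarize across the three frogs, since they are the biological replicates. I'll report roughly sixfold per cell and plot the individual oocytes to show the spread.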